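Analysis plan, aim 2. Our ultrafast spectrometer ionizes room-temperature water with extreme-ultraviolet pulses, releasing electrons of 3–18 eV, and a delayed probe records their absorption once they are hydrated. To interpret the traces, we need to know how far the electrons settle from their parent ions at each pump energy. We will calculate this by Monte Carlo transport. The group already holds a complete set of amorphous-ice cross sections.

Elastic collisions will use liquid-derived mean free paths, converted by σ_el = 1/(nλ_el) with n = 33.4 nm⁻³, and their matching angular distributions. Ice values, even correctly applied as isotropic momentum-transfer cross sections, turn electrons too slowly and could inflate our distances severalfold. No single multiplier repairs every energy. Because findings differ among laboratories, the analyst will first check the model against both photoinjection distances below 2.5 eV and the radiolysis root-mean-square separation of about 7–8 nm at 8–14 eV. Passing only one check will not be sufficient.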